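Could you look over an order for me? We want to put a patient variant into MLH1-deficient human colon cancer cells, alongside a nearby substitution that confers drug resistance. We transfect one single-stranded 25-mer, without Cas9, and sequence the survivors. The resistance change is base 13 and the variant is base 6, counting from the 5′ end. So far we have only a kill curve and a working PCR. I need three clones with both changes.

Change the backbone before you order. Make bonds 6–7, 7–8 and 8–9 phosphorothioate and leave the rest as phosphodiesters. Use ordinary DNA for the variant and a locked nucleic acid at base 13.

Drug survival only shows that the centre of the oligo arrived. The 5′ arm is apparently clipped internally once annealed, so most survivors of a plain oligo will probably lack your variant. The resistant bonds must start right at the variant and run towards the resistance change. The customary protection at the tip leaves the vulnerable stretch open, and a block nearer the centre still allows a cut that releases the variant.

This rule rests on position 5 at a mouse reporter, so test it in your human cells beside an unprotected oligo. Seed plenty of cells. For each design, multiply colonies per cell by p, the fraction with both changes, and take the higher product. Then pick enough colonies for a 95% binomial chance of three successes, which means seven if p is 0.7 and about sixty if it is 0.1. Don't assume this transfers to an MLH1-restored line, where repair usually removes both changes.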